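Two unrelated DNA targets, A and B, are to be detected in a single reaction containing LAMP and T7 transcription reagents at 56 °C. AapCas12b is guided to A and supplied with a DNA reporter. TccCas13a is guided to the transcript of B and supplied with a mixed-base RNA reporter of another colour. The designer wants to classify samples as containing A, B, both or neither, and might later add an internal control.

Which experiment must come first, and why?

Run the entire mixture with only A at 1 ng/µL, then with only B at that concentration, comparing both with a no-target reaction. Activated AapCas12b cuts many RNA reporters, so A can masquerade as A plus B. Neither a blank nor a combined positive reveals this. For reasons that remain unclear, the pair shows crosstalk in some laboratories and none in others.

If A lights the RNA channel, what could explain it?

The candidates are contamination with B, unintended activation of Cas13a, and direct cutting of the reporter by Cas12b. Repeat the reaction without Cas13a to choose among them. The first two act through Cas13a and are favoured if the signal vanishes. If it persists above the no-target level, Cas12b is the explanation to act on, and cleaner reagents will not help. Substituting BrCas12b or eBrCas12b is no assured escape, since both cut RNA reporters in purified form.

How should the final assay be built?

Where Cas12b is responsible, combine AapCas12b and poly(T) with HheCas13a and poly(U). AapCas12b spares poly(U), and each enzyme then cuts just its own reporter. HheCas13a does not deliver in every one-pot system, so screen primers and guides, establish that B is detected, and repeat the single-target runs.

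TccCas13a and the mixed-base reporter offer one way to add the internal control. Cas12b still lights that channel, so interpret it only when A is absent, and use this layout only if detecting A itself shows that a sample is valid. Lower the poly(U) concentration to limit the leak from TccCas13a, which also cuts it.

A working formulation has 80 nM of each enzyme–guide complex, 4 µM poly(T), 1 µM poly(U) and 2 µM mixed-base reporter. Hold it at 56 °C for one hour for synthetic DNA, or two for 10 ng of cellular DNA. Check again with any new temperature, buffer or Cas12 enzyme, and validate crude samples and trace B in excess A.

Keep the original pair if each target lights only its own channel, and rebuild around HheCas13a if A lights the RNA channel both with and without Cas13a.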